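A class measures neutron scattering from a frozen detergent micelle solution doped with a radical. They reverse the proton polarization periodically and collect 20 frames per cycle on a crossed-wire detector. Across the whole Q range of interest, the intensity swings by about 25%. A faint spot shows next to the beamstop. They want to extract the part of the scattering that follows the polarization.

Subtract the cycle mean from each frame and fit the result as usual.

Question 1: When would that be insufficient?

It fails for signals of a few parts in 10,000, which a wire detector's frame-locked modulation can rival. An identically cycled blank must then be subtracted too.

Question 2: Does that apply here?

It does not. A 25% swing is hundreds of times larger than such modulation.

Question 3: What would subtracting a cycled blank gain against this detector effect?

It would gain nothing useful, while costing beam time and adding noise.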